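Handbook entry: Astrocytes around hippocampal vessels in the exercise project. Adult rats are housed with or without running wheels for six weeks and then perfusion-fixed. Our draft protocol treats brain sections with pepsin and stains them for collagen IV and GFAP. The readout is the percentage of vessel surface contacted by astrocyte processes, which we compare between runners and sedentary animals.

1. Outline vessels with an independent label. Even in healthy rats and after pepsin, heavily GFAP-wrapped segments often lack collagen IV staining, so a collagen mask underestimates coverage.
2. Confirm that the label continues through GFAP-dense stretches, because substitutes also miss vessels. Tomato lectin can do so in mice.
3. Compare GFAP with conventionally fixed controls, because fluorescent gelatin perfusion can reduce GFAP-positive area in mice.
4. Divide GFAP-contacted surface by the whole independently labeled surface. Repeat for collagen-positive segments alone, because the evidence is limited and the bias is unmeasured.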